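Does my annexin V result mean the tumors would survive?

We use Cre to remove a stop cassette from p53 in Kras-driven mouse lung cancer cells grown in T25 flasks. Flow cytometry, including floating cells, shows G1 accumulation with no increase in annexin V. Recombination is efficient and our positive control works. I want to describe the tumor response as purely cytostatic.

Best answer: Your flasks could be deciding that result. Cells that just stop cycling on plastic may also die in matrix, as they can in animals, and a general apoptosis control won't reveal this.

Repeat with and without Cre in Matrigel-embedded colonies, running flasks alongside. Score killing by live/dead imaging of undisturbed gels, since harvesting for cytometry may discard dead cells. Look for both a higher dead fraction and more cleaved caspase-3 than in uninduced gels. Experience varies between labs, so see whether format matters for your cells before writing "cytostatic."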